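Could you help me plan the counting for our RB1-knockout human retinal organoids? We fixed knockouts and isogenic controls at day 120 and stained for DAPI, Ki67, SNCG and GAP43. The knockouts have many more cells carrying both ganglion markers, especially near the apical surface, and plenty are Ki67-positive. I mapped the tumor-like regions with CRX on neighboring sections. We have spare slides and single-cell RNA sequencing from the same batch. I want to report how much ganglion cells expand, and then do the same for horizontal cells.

Your extra cells lie apically, among photoreceptors, whereas ganglion cells lie mostly basally. They may be proliferating cone precursors, which can express ganglion and horizontal markers after RB1 loss. GAP43 is an uncertain safeguard because these precursors can transcribe it too, and CRX on a neighboring section cannot identify the cell you are counting. You need to read a cone marker in that same cell.

1. Stain your spare slides for DAPI, Ki67, SNCG and a cone marker, giving up GAP43 to free the channel. For horizontal cells, replace SNCG with PROX1. RBPMS and LHX1 may be cleaner alternatives, but test them.

2. Try RXRγ as the cone marker on your controls first. It labels some normal ganglion cells, so if it excludes control neurons, try CRX or OTX2 and confirm that it labels your tumor cells.

3. Score through z-stacks, tracing cytoplasmic signal to its own nucleus. Lineage-positive, cone-negative cells are candidate neurons. Tally double-positive cells separately as cone-like. Record Ki67 and position in both classes, treating position only as a warning.

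4. For each antibody and genotype, calculate contamination as double-positive cells divided by all lineage-positive cells, and favor antibodies with low values. The cycling fraction is Ki67-positive candidates divided by all candidates. Give numbers per organoid too, since tumor growth dilutes percentages.

5. Check any cycling candidates with a further panel containing VSX2, because dividing progenitors also accumulate and can express PROX1.

6. Remove doublets from your sequencing data and annotate clusters from many genes. If the neuronal share falls while staining suggests a rise, look for SNCG, GAP43 and PROX1 in the proliferating cone cluster.

This scheme has not been benchmarked, so rely on your controls and your own contamination values. Hold off on claiming expansion, because the recount could reverse it.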